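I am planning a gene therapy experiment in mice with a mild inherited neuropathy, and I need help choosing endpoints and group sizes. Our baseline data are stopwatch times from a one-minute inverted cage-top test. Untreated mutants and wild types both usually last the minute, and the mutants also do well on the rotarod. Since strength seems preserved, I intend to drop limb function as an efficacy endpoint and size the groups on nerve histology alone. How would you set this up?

Cage-top times can look normal in mice that have a great deal of function to regain. A grid lets them rest in one spot with hind paws hooked and tail curled around a bar, while wild types spend the same minute climbing. Neither those times nor good rotarod scores justify dropping limb function, and a power calculation based on them would say little about strength. Settle the endpoint first.

1. Video some untreated mutants and wild types under the cage top, keeping paws and tails visible. Measure time spent moving, and tally hooking and tail wrapping.

2. Since most already reach your limit, also test them on a single metal rod too narrow to walk on. Use one of 3 mm diameter, spanning about 90 cm between posts, some 60 cm above a padded surface. Healthy mice typically swing their hind feet up and inch along underneath, whereas impaired mice are left hanging by their forelimbs.

3. Allow each animal to grip before you let go. Run three trials capped at 60 seconds, logging latency, hind foot placement, travel and arrival at a post. An arrival is a success however soon it happens.

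4. Compare genotypes within each trial, because only the controls may get better with practice. Use Welch's test, or a censored analysis when successes are common.

5. Verify that most wild types master the task and that the recordings support the timing differences. Count beam foot slips as a second measure.

6. If a deficit appears, keep the rod as an endpoint. Choose in advance the trial and the smallest worthwhile recovery, then calculate group sizes from the rod data, allowing each group its own variance. Use the larger of that number and the number histology requires.

Support for this approach comes from a single mutant line, so run the pilot before committing animals to treatment. Call any benefit improved motor performance, since the rod taxes coordination and trunk control along with muscle force.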